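One part of a molecule can suppress what another part could do unaided, so a large deletion sometimes outperforms a small one. In truncation mapping, for example, a run of progressively longer cuts may each abolish a protein's function, until a cut that clears the whole region restores some. The remnant possibly misfolds or inhibits its neighbours, even though the protein is normally abundant. Agreement among failed constructs means little when all carry the same remnant.

**Worked case**

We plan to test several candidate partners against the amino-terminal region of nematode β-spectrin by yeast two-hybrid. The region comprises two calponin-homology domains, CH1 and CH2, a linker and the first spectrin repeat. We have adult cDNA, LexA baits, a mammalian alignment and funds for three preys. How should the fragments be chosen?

Choosing fragments means choosing what stays attached to a possible binding site, and an attached inhibitor makes the site look absent. If we cut only between domains, every prey containing CH2 would inherit its first helix, just as the failed truncations inherit their remnant. Real partners could be missed. Here, however, cutting at a natural boundary may be the very thing that preserves the obstacle.

One prey should therefore begin inside a domain. In mouse βII-spectrin, removing CH1 allows only a faint interaction with paralemmin-1, while also removing the first CH2 helix makes it strong, probably by relieving masking. Whether the nematode protein behaves likewise needs testing.

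Use the alignment to make the equivalent of mouse 185–411, keeping the rest of CH2, the linker and the repeat. Make a matched prey with the helix restored, equivalent to 169–411, and spend the third on the whole region, in case a partner needs CH1. Compare them across 0–200 mM 3-aminotriazole, including 1, 2, 5 and 10 mM. If the helix inhibits, its removal should raise the dose tolerated.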